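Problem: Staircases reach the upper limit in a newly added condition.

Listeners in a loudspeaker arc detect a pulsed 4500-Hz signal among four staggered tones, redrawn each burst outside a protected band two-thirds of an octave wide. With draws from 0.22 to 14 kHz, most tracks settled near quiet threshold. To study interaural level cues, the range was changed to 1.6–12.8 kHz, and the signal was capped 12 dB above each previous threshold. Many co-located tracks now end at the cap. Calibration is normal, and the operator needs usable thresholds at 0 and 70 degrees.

The telling detail is that a few randomly changing tones now all fall within three octaves around the signal. Widely scattered tones usually let a repeated signal stand out. Confined tones largely remove that advantage and can mask as strongly as tones inside the protected band, possibly because they are more easily confused with the signal.

The cap looks adequate if only density is considered. Excluding the protected band, the width drops from 5.3 to 2.3 octaves, and 10 log10(5.3/2.3) is under 4 dB. The actual rise can be around 20 dB.

**Remedy**

1. Subtract each listener's quiet threshold from their masked thresholds. Expect the biggest changes in those who were barely masked, and thus a tighter spread across listeners. Do not count capped tracks as thresholds.
2. Measure an energetic reference with the tones within a third of an octave of 4500 Hz, retaining their count, level and timing. Take this as the likely new co-located threshold. Start tracks clearly above it and raise the cap further, within safe exposure limits. Until you have this reference, assume a 20-dB rise.
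3. Rerun both ranges, interleaved in the same people. To distinguish bandwidth from density, include nine tones over the broad range, which approximately matches the narrow range in tones per octave.
4. Calculate release separately for each range as the 0-degree threshold minus the 70-degree threshold.
5. Inspect individual baselines before interpreting small release. A broadband threshold near quiet leaves almost nothing to remove. Strong masking does not ensure a benefit either, and a high-frequency band like this one may yield little.

**Limits**

Support for the 20-dB allowance is thin, so let your interleaved runs replace it. Expect less if masking was already strong, as with frequencies held fixed across bursts. The allowance is untested for noise, speech or dense maskers and does not cover bands far from the signal.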